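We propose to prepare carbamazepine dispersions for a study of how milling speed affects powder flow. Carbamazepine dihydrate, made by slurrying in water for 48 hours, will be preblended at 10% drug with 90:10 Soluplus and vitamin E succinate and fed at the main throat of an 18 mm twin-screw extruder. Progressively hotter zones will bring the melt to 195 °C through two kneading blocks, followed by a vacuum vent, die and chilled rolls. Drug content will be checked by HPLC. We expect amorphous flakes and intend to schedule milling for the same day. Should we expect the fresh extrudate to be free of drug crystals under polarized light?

The dihydrate brings water into the barrel, so I would start there. It is about 13% water, which at this loading contributes only around 1.3 to 1.5% of the blend. That should be released in the earlier heated zones, briefly plasticising the polymer, with most of the remainder leaving at the vacuum vent. Little should be left to support hydrate formation in the flakes.

Dehydration leaves anhydrous crystals, possibly including the high-melting form, so could those survive? That form melts at about 190 °C, and your melt reaches 195 °C. The margin is narrow, but melting is not the only route, because carbamazepine dissolves into softened Soluplus below that temperature. At only 10% drug, with two kneading blocks dispersing it, persistent crystals seem unlikely whichever form appears on the way.

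Next is crystallisation on cooling. Vitamin E succinate will lower the glass transition and increase mobility, which could matter over prolonged storage. Here the drug is dilute, the rolls cool it quickly and you are examining it the same day, so there is little opportunity for nucleation and growth. Some degradation or loss of drug vapour at the vent is possible, but residence is short and your HPLC assay would reveal a meaningful shortfall.

Yes, I would expect the fresh extrudate to be free of drug crystals under polarized light, and I am fairly confident of it. Proceed with the extrusion and same-day milling as planned.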